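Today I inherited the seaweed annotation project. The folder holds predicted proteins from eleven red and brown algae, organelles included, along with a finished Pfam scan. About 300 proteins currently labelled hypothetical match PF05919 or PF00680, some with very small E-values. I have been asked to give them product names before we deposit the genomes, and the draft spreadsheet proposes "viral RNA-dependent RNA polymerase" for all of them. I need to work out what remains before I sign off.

A profile recognizes whatever resembles its training sequences, regardless of its name. These two have been trained partly on reverse transcriptase (RT) relatives, including group II intron proteins, which algal organelles can carry. Even my best hits could therefore be RTs, and a stricter cutoff would keep them.

I'll start with a tree of each source alignment, locating the RNA-dependent RNA polymerase (RdRp) and RT groups through members of known function. If both are present, each gets its own profile. Otherwise, I'll bring in an RT profile for comparison. Then I need a column for RdRp bit score minus RT bit score. Only positive rows advance, and near ties stay hypothetical. I'll set that margin using known enzymes I kept out of the profiles.

A strong RT BLAST match or an RT-like PalmScan core still disqualifies a row. Before naming anything viral, I want two additional supports, perhaps a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.

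I can't predict how many strong hits will fail, so I'll count losses at every stage.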